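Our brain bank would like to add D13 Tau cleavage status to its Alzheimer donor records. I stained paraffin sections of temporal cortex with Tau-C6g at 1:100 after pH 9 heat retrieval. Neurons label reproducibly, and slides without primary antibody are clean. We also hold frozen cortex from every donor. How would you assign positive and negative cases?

What stands out is the use of Tau-C6g on paraffin sections. Under your conditions it labels mouse brain lacking its epitope, and its Alzheimer staining can survive preadsorption with cleaved Tau. Omitting the primary cannot reveal this. The evidence is narrow, so try both checks yourself, and meanwhile record only immunoreactivity.

Assess the frozen cortex by denaturing immunoblot. Incubate roughly 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C, sampling at one and four hours. Titrate Tau-C6g until it sees this product but not undigested Tau. Load both beside about 20 µg of each donor lysate and Tau-knockout mouse brain. Include 100 µg of heat-cleared donor extract digested likewise, checking that it loses Tau12 reactivity while retaining total Tau.

Enter a donor as positive when there is a Tau-sized band that the knockout and undigested recombinant lanes lack. Enter the others as undetermined. The blot can miss cleaved brain-derived Tau, and its ability to detect cleavage in vivo is unproven, so your records should have no negative category.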